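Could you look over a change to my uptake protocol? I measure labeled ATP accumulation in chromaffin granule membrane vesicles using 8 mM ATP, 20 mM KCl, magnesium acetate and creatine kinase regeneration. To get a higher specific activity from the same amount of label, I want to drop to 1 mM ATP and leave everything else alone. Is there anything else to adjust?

Lower the chloride to about 5 mM when you lower the ATP. The chloride concentration that gives the most uptake tracks ATP, so 20 mM is reasonable for your old assay but inhibitory for the new one.

To confirm the setting in your vesicles, run 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride at 1 mM ATP, balancing with potassium acetate. Subtract a bafilomycin blank at each point and adopt the peak. Repeat this whenever ATP changes.

Use 5 mM magnesium acetate and keep your regeneration system. Common substitutes are inhibitors: about 3 mM sulfate or phosphate halves uptake, as does about 20 µM phosphoenolpyruvate.

It is natural to blame the decline at high chloride on a dissipated membrane potential, but an oxonol V reading should show that most of the signal survives even where transport has stopped. Boosting the potential with ammonium or nigericin will therefore not make the old buffer work. The remedy is less chloride.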